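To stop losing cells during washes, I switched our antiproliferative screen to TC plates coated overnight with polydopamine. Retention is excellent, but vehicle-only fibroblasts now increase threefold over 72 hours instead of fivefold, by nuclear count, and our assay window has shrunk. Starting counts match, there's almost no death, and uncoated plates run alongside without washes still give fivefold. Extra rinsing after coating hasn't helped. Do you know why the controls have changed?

The likeliest explanation is that the polydopamine surface itself is slowing your fibroblasts. Your numbers correspond to a doubling time of about 45 hours instead of 31, and matching starting counts with little death point to slower division. I'd consider three causes:

1. On plastic that already supports growth, an overnight coat of polydopamine alone can strengthen attachment while slowing division. The effect comes from contact with the film, so rinsing won't remove it, and serum doesn't offset it. It varies between labs, so confirm it as below. Try coating for 30 to 60 minutes and rechecking retention, or cover the film with collagen I. Fibronectin at 10 µg/ml for an hour is another option.
2. The washes are contributing, because your uncoated comparison skips them. Rounded mitotic cells can be lost even when retention looks excellent, and washes during culture can delay growth. Use warm buffer containing calcium and magnesium, dispense slowly, and leave some liquid behind.
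3. The count is missing nuclei. Polydopamine absorbs light and quenches fluorescence, so dim nuclei can fall below your threshold. Matching starting counts make this less likely, but check a few segmented images by eye.

One experiment should separate these. Compare uncoated plastic, the overnight coat, a short coat, and the overnight coat plus protein, each with and without washes. Count at 4, 24 and 72 hours, and give parallel wells a two-hour EdU pulse at around 40 hours. Lower EdU labelling in unwashed coated wells would confirm a surface effect, while fivefold growth in those wells would implicate the washes.

For the screen itself, the simplest fix may be to drop polydopamine. Use collagen I or fibronectin, or, if the washes are only for staining, add formaldehyde to 4% and Hoechst directly to the medium on ordinary plates and fix before washing.

Before resuming, recheck Z′ and two reference inhibitors. Slower growth shifts apparent potency, and polydopamine can adsorb aromatic compounds, so retest important results from the coated plates. Growth rate corrected (GR) values help with the first problem only.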